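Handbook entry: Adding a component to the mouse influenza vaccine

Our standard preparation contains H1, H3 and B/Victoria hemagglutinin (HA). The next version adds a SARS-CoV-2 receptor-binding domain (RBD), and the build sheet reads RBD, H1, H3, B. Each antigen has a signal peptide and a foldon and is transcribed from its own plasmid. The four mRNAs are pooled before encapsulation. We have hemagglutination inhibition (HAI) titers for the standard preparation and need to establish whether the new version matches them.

Antigen order matters when several antigens are translated as one fusion protein. There, a domain ahead of B HA can lower HAI titers despite flanking foldons, so B belongs directly after the signal peptide. Here, every antigen has its own mRNA, and B HA already begins its own chain. The order on the sheet has no effect on the proteins, so follow the usual procedure.

1. Make the four mRNAs as listed and check their integrity, because degraded RNA lowers the effective dose.
2. Confirm expression of each in cultured cells, so that a faulty batch is caught before animals are used.
3. Pool and encapsulate them, keeping each HA mRNA at its standard dose, so that dilution is not mistaken for interference.
4. Immunize with the new and standard preparations on the same schedule, because titers vary between experiments.
5. Measure HAI against all three strains, since one response cannot vouch for another.
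6. For each strain, report the geometric mean titer ratio, 2^d, where d is the new group's mean log2 titer minus the standard group's. Include its confidence interval to show how large a loss remains plausible.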